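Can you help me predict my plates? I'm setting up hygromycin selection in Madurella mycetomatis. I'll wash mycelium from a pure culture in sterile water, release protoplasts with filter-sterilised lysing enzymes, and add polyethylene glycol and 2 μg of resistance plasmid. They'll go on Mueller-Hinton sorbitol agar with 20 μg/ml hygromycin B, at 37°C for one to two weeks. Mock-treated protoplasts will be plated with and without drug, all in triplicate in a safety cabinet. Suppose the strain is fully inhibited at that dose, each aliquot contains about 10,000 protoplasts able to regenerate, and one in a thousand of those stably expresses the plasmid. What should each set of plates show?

Protoplasts on sorbitol agar are osmotically protected while they rebuild their walls and resume hyphal growth. Hygromycin B blocks protein synthesis, so at a fully inhibitory dose only those expressing the resistance gene go on to form lasting colonies. With 10,000 able to regenerate and one in a thousand stably expressing it, that comes to about ten per aliquot.

One to two weeks at 37°C does make one think about a naturally resistant contaminating fungus. To mislead you, though, it would have to get past a pure culture, sterile washes, filtered enzymes and cabinet handling, then appear repeatedly on the plasmid plates while sparing the mock plates made from the same preparation. It would also have to pass for slow-growing M. mycetomatis, which typically browns the agar. That combination is too unlikely to alter the prediction.

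Assuming you plate one whole aliquot per dish, the plasmid-treated protoplasts on hygromycin should give roughly ten colonies per plate, or about thirty across the triplicate. Counts from around five to fifteen would be ordinary sampling variation. The mock-treated protoplasts on hygromycin should give no colonies. The mock-treated protoplasts without drug should give thousands of regenerating colonies, merging into a lawn too dense to count.

Expect that lawn to become visible first, with the separate resistant colonies easier to score in the second week. That pattern would indicate successful transformation, and those colonies are the ones to pick onto fresh hygromycin agar.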